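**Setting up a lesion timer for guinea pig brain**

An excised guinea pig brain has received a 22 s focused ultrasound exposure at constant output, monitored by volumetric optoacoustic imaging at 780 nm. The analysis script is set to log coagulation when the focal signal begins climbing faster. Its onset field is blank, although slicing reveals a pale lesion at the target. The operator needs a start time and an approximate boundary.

**Likely cause:** The script awaits an acceleration that may never come. Coagulation can reverse the focal rise, probably because added scattering blocks light, leaving the core with less gain than adjacent tissue.

**Remedy:** Average relative signal changes in concentric ellipsoidal shells, and log the central downturn as probable onset. Fit A(1 − exp(−t/τ)) using only ultrasound-on frames. Place the boundary in the outermost shell whose above-noise rise is interrupted, starting with R² < 0.95.

**Check:** Results vary among laboratories, so validate the reversal and threshold against your own histology.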